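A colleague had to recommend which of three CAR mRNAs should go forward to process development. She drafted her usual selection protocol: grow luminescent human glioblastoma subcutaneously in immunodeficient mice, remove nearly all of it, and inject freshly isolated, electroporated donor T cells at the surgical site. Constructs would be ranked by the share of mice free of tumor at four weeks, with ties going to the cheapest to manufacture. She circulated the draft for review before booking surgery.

Unexpanded human T cells placed beside a tiny subcutaneous remnant can eliminate it without any CAR, in roughly 80–100% of mice. All three constructs could therefore tie, and her rule could send an inactive one into development because it is cheap. Alloreactivity and very high local effector-to-target ratios are possible explanations, but the cause is unsettled.

The essential revision is to rank on early tumor burden. Transient CAR activity is expected during days 2–8, whereas background regression starts around day 8. I would rewrite the protocol as follows.

1. Consider expanding the cells for about five days. Expect background remission in about half the mice, and less graft-versus-host disease.

2. Pilot every donor for CAR expression over time, the start of mock regression, and σ, the standard deviation of the change in log bioluminescence. The early window comes from two doses of expanded cells and needs checking for fresh cells or one dose. Lock it before selection begins.

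3. Remove about 90% of each tumor and apply a postoperative imaging cutoff. Leaving a quarter behind can make tumors progress regardless of construct.

4. Include saline, same-donor mock and irrelevant-CAR groups.

5. Image after surgery and every two days through day 8. Score each construct by its change in log signal relative to mock.

6. Use about 16(σ/Δ)² + 1 mice per group, where Δ is the smallest difference that would alter the choice. This gives 80% power at two-sided 5% significance for one comparison. Remission rates p₁ and p₂ would instead require 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², or about 140 per group for 95% versus 85%.

7. Advance only a construct that separates early from both T cell controls, treating late remission as secondary.

The background rates rest on sparse evidence from one model, so her own pilot should guide the final design.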